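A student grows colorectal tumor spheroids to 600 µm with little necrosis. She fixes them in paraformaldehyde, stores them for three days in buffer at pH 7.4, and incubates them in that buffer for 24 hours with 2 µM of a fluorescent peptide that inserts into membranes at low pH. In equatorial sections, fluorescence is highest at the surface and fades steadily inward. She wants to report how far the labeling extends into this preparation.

**1. When would it be wrong to expect this kind of probe to fade toward the center?**

It would be wrong in large, living, minimally necrotic spheroids given pH-low insertion peptide variant 3 for about a day. Their acidic interiors can retain enough peptide to outweigh limited penetration, giving a moderate rim, a trough at roughly 50-100 µm, and a much brighter core. That pattern is known from one colorectal line.

**2. Can that process operate in her samples?**

It cannot, because she fixed the spheroids and equilibrated them at pH 7.4 before adding the peptide. No metabolism remains to keep the center acidic. The ordinary reading is right: the decline reflects entry from the surface and nonspecific binding along the way.

**3. How should she measure the labeling depth?**

She should subtract background, plot mean intensity against distance from the surface, and report the depth at which it falls to half the surface value. Repeating this across spheroids gives the spread. The result describes fixed material under her incubation conditions.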